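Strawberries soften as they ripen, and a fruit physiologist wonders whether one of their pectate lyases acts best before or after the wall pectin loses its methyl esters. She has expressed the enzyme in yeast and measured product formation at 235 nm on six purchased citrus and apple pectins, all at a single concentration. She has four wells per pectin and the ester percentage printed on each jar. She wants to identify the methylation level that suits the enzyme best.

Purchased pectins differ in chain length as well as degree of methylation (DM), and length can be the stronger predictor of lyase activity.

**Question 1. What should she measure before interpreting the rates?**

She needs each product's size and true composition, since one fragmented or mislabeled jar could create a false optimum. She should expand to about fifteen pectins, including polygalacturonic acid and different products of similar DM, but no rhamnogalacturonans. Size-exclusion chromatography against pullulan gives apparent number-average molecular weight (Mn) and exposes broad or low-mass peaks. A colorimetric assay gives galacturonic acid (GalA). Methanol and acetate released by saponification, as molar percentages of GalA, give DM and degree of acetylation (DA). She then measures all initial rates under identical conditions, starting with 0.5 mg/mL pectin, pH 8 and 1 mM calcium.

**Question 2. How can she tell size from methylation?**

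She converts each predictor to z = (value − mean)/SD and fits:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The square permits an intermediate optimum. Comparing the Mn and DM terms shows which matters more for her enzyme, as the size association is correlational and not universal. If substrates are scarce, DA goes first, provided it is below about 4%. She checks that DM and Mn are not strongly correlated, then refits with each pectin omitted in turn. Extra wells are not extra substrates, so with only six jars she should instead compare those of similar size.

**Question 3. When may she claim a preference?**

She needs kinetics first, because methylation often shifts Km much more than Vmax, letting a preference fade or flip with concentration. She assays three similarly long pectins near 0, 55 and 80% DM at 0.01 to 2 mg/mL, fits v = Vmax·S/(Km + S), and compares Km and Vmax/Km. Without saturation, she reports only the initial slope. Declining rates at the top may reflect calcium-induced thickening. She then plots activity against measured DM, showing Mn and concentration. A preference stands if it survives size adjustment and matches the kinetics, although the arrangement of esters along the chain remains unresolved.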